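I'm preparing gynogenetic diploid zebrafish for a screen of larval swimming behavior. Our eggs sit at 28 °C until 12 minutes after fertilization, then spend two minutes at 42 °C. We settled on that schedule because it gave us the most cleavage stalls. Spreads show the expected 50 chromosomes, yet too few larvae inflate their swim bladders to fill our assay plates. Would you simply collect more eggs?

Stalls arise when heat blocks centrosome duplication while DNA keeps replicating, and that happens in injured embryos too. Your schedule therefore selected for doubling without measuring health, which depends on the stage heated.

Before scaling up, try 18 minutes, aiming for the better-tolerated two-minute lull separating pronuclear fusion from first prophase. Verify its timing in stained, unheated siblings. Then split several clutches among starts every two minutes from 12 to 24. Compare swim bladder inflation per selected embryo and per treated egg, since an improvement in overall yield is not assured.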